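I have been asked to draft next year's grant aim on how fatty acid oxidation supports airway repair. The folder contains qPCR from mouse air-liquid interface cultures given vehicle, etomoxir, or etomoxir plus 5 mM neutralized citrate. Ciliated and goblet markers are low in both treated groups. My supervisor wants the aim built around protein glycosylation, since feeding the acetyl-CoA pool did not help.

No well received citrate without etomoxir. That matters because 5 mM citrate, like acetate, can stop airway differentiation even when neutralized. Feedback on fatty acid oxidation is one unproven explanation. Showing that acetyl-CoA rose would leave these data just as ambiguous.

The evidence for suppression is narrow, so I need our own answer first. I will request vehicle (V), etomoxir (I), citrate (S), and both in three independent cultures, with matched pH and sodium and a day 0 baseline. Using mean log expression, the best rescue I could expect is about (S − I)/(V − I). If that is near zero, our failure was uninformative and we must titrate down.

The aim also needs an independent test. We will inhibit SLC25A1 and ATP citrate lyase separately from air lift, without etomoxir, and count ciliated cells around day 10. Cutting cytosolic acetyl-CoA can reduce ciliation, though results differ among labs. I will trust a null only after seeing histone acetylation drop and trying knockdown or BMS-303141. For now, both acetyl-CoA and glycosylation stay in the proposal.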